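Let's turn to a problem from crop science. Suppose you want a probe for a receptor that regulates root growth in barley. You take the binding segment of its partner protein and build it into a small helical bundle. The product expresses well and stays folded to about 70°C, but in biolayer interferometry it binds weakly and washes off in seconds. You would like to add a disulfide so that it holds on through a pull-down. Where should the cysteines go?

Most of you will point at the binding segment, since the rest is already stable. But think of a pair of chopsticks. What your hand does at one end determines how the tips meet at the other. Helices are fairly rigid too, and they can be fully formed and hard to melt while holding your segment at the wrong angle.

If just one molecule in thirty has the right shape, the measured KD is thirty times the intrinsic value. That is how a bond entirely within the scaffold could buy you more than tenfold, and beat a bond right beside the graft.

So spread your bets. Connect the far ends of the helices running into and out of the segment. In a second construct, bridge near the junctions. In a third, tether the segment to the other helix. Confirm that they are monomers, titrate each next to the original, and keep the one that binds tightly and leaves slowly.

I should say that this mechanism is inferred from little evidence. The distant bond may lose in your barley probe, and you find out by putting it on the sensor.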